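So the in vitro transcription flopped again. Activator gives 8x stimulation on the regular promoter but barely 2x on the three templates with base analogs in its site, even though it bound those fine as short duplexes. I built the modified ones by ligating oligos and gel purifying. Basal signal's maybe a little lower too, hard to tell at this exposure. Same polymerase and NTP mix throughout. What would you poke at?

I'd suspect the template construction before the analogs. Build the unmodified sequence by the same ligation and purification, and run it beside your regular promoter, with and without activator. If it also gives 2x, the prep is responsible. If your regular template is supercoiled, include a linearized version too.

Incomplete ligation comes first, since nicked molecules copurify on a native gel. Check both strands on a denaturing gel, then rephosphorylate and religate, or purify full-length strands and reanneal. Next is carryover, either gel contaminants or leftover site-containing oligos soaking up activator. Spike some modified prep into the regular reaction, and if activation drops, repurify. Cut bands using a guide lane to avoid UV damage.

If the ligated control gives 8x, the activator may be binding poorly under transcription conditions. Titrate it up to tenfold higher and footprint the full template in transcription buffer. Full occupancy with weak activation would suggest that the analogs alter DNA bending, activator conformation or a nearby polymerase contact, which you could map with single substitutions on each strand.

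For the next run, match template concentrations, add a recovery control and quantify on a phosphorimager. With basal signal that faint, a small background error can move your fold stimulation a long way.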